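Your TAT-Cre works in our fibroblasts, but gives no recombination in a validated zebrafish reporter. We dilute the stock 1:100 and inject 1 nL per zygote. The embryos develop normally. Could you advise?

My best bet is that the dose is at least ten times too low. A zygote needs about 1 ng of TAT-Cre, and a 1 to 10 mg/mL stock diluted 1:100 delivers only 10 to 100 pg, too little for visible recombination. That amount can work as mRNA, which is translated repeatedly, but injected protein is a single pulse. Fibroblasts, by contrast, sit in a large reservoir of it for hours.

These are the causes I would work through, in order:

1. The dose is too low. Check your lot's mass concentration and inject 1 nL at 1 µg/µL, which is 1:10 from a 10 mg/mL stock. Err towards 2 ng, since 0.5 ng gives mostly mosaics, while heavy losses are likely by 10 ng. Lots and reporters can differ, so compare 0.5, 1, 2 and 5 ng, as your stock allows, on about 50 embryos each. Include a buffer control matching the strongest mix, since glycerol and salt can be toxic themselves. Take the dose giving the most healthy, evenly switched larvae.
2. The protein is lost on dilution. Cre can aggregate or stick to plastic or glass when dilute. Dilute a fresh aliquot just before use in a low-binding tube, keep it on ice and spin before loading. Ultrapure water normally suffices, but if it precipitates, try 20 mM HEPES at about pH 7.4 and 150 to 300 mM KCl.
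3. Delivery is late or into the yolk. Protein may not reach the blastomeres efficiently from there, so inject directly into the cell within about 30 minutes of fertilisation. Add 0.05% phenol red to see placement, and check in oil that the drop is about 125 µm across.
4. Scoring is too early. Look at 24 hours and again at four days, provided the reporter's promoter is active by then, and count only confirmed carriers. Full conversion means even new colour with none of the original left.

The quickest way to separate these is to run the titration alongside siblings injected with about 25 pg of Cre mRNA. If only the mRNA works, the problem lies with the protein or its delivery, and incubating your injection mix with a loxP test plasmid will show whether it is still active. If neither works, check the injections and the cross, and use PCR across the lox sites to detect excision without fluorescence.

Should active protein still fail at the highest tolerated dose, I would use the mRNA, which is the usual route in zebrafish. Full conversion may take up to about 300 pg of codon-improved Cre mRNA, at some cost in healthy embryos.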